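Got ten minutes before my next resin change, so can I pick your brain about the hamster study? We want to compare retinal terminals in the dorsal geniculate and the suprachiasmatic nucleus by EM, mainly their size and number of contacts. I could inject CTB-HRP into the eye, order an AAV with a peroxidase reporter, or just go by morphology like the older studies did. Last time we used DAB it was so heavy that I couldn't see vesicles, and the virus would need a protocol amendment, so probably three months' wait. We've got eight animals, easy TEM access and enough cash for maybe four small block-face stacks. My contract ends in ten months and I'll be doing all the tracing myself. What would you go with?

I'd use CTB-HRP with a lighter reaction, and make serial TEM the main method. The virus would spare your vesicles if targeted to mitochondria, but approval plus expression would take about four of your ten months. Morphology alone is a fallback in the geniculate, but it's less secure in the suprachiasmatic nucleus, and choosing terminals partly by size would bias your comparison. Even in the geniculate, interneuron dendritic terminals (F2 boutons) can be similar in size and have pale mitochondria. That may not hold in your hamsters, so if you go by morphology, call the boutons putatively retinal and check each through the series, excluding any that receive a synapse or arise from a dendrite.

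Use two animals as pilots and six for the study, taking both nuclei from each. Start with about 2 µl intravitreally at your previous concentration, since it clearly transported, and allow two to three days. On adjacent 50 to 70 µm sections, try 0.025 to 0.05% DAB with 0.005% peroxide for 2, 5 and 10 minutes, without nickel. Choose the lightest reaction you can reliably recognise by EM, checking both nuclei and viewing some grids without lead. If DAB still hides vesicles, try tungstate-stabilised TMB, whose discrete crystals leave more cytoplasm visible.

Sample the contralateral geniculate and the ventral suprachiasmatic nucleus at consistent levels. Aim initially for 15 to 20 complete boutons per nucleus per animal, from series of roughly 60 to 100 sections at 60 to 70 nm. Select them with a disector, because picking profiles from one section favours large terminals, and treat the animal as your replicate. Time your first ten reconstructions, and if they're slow, reduce boutons before animals.

Hold the block-face money until the pilot works. Four stacks give you only two animals per nucleus, so they're best for checking large, complex terminals that outrun your series. Set aside tissue at perfusion, as it needs different staining.

I'd aim to finish the pilot by month two, imaging by five and tracing by eight, leaving two months to write.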